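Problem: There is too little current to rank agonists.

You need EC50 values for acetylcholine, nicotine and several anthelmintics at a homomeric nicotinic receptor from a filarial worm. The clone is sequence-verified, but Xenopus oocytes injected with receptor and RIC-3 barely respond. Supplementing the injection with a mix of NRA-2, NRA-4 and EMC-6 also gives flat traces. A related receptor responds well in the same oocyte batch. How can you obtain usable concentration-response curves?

Retest the helpers separately before altering the receptor. Proteins that each rescue expression can shrink or abolish the current when combined, so the failed mix has eliminated none of them.

Prepare receptor plus RIC-3 as a baseline, and three groups that add only NRA-2, only NRA-4 or only EMC-6. Inject 12.5 ng of each cRNA in 50 nL, and retain your positive control. Test 12 to 15 oocytes per group with 100 µM acetylcholine, comparing groups on the same day and continuing through at least day three. Success may mean only tens of nanoamperes.

Evidence for this approach comes mainly from one receptor, so confirm your winner in another batch. Keep a further helper only if it improves on that winner. If all single additions fail, try pairs, balancing total RNA with an unrelated cRNA.

If responses remain too small for curves, substitute the large intracellular loop of a well-expressing relative and screen again. Report those EC50 values as approximate, since the swap can shift them about twofold. Gauge the distortion by comparing the reciprocal chimera with the well-expressing parent.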